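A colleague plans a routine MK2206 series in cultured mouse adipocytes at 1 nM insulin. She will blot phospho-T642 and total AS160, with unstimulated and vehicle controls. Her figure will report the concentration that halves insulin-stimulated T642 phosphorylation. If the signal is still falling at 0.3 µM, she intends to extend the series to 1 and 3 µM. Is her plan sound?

Most people would quantify the bands and extend the series until the curve levels off, and that is right here.

Following the band becomes a problem when it substitutes for Glut4 translocation. In mouse adipocytes under these conditions, MK2206 can stop translocation while some T642 phosphorylation remains. Labs disagree on that finding, so someone choosing a dose to block trafficking should compare both readouts in their own cells. Her figure, however, reports T642 phosphorylation itself. The blot measures exactly her outcome, and surface Glut4 imaging would not improve the estimate.

She should keep both antibody signals within the linear range and divide phospho-T642 by total AS160. She should then subtract the unstimulated value and express each insulin response as a fraction of the response with vehicle. The higher concentrations will help define the bottom of the curve, and independent repeats will show how precise the estimate is.

The plan is sound. She should run it and report the concentration at which the fitted response crosses one half.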